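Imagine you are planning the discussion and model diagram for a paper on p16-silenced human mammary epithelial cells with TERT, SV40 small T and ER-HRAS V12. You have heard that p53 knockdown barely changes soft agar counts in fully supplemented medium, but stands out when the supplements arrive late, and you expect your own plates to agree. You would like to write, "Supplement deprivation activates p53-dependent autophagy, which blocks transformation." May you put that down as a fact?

No, you may offer it only as a likely explanation. Plentiful supplements probably remove a stress that engages p53, and withholding them probably starts a p53 program that includes autophagy. But a colony count doesn't measure that program, so those arrows in your diagram should be dashed.

What can you say firmly? With EGF, insulin and hydrocortisone always present, these cells make many colonies despite p53, and knockdown adds little. So to earn your claim, wash the cells, plate them in 10% serum without those three, and induce RAS at once. Restore the supplements after three days and count at two weeks. Expect the knockdown to substantially outnumber the control.

That schedule works, but it isn't proven better head to head, and you can't prove it by comparing separate runs, where cell batch or knockdown strength might differ.

When the counts bear you out, write, "p53 limits colony formation after transient supplement withdrawal." Keep autophagy in the discussion, with the word "probably" attached.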